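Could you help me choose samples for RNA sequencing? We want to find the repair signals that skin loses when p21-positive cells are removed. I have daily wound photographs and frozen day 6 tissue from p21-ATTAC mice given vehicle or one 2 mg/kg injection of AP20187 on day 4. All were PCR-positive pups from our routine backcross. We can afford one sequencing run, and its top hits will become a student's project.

Hold the run until you know that the drug removed cells when they mattered. Backcrossing to wild type gives heterozygous carriers, which may make too little caspase for one injection to work. Day 4 is also probably too late. Stored mRNA lets wound edges produce p21 within about 90 minutes to three hours, and the cells contribute mainly in the first days. Your gene list could miss them entirely.

1. Stain spare tissue for p21 protein. Unless you can verify depletion, regard any overlap in your closure curves as inconclusive. Repeat that regimen in homozygotes beside heterozygotes before altering it.

2. Type breeders by genomic qPCR. Subtract the reference gene's Ct from the transgene's, then subtract the same difference for a known heterozygote to get ΔΔCt. Homozygotes have a 2^(−ΔΔCt) near two.

3. Breed homozygotes for both drug and vehicle. They make up a quarter of pups from two heterozygotes, half from a homozygote and a heterozygote, and all from two homozygotes. Divide the number you need by that fraction.

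4. Inject 2 mg/kg shortly before wounding. Add drug-treated wild types and a separate group dosed on day 3.

5. Photograph daily, divide each area by its starting value, and make days 1–3 the main comparison. Measure epidermal tongues in early sections.

6. At 24 hours, count cells containing p21 protein in dermis and epidermis separately, since keratinocytes may persist and mask a dermal loss. Sequencing reads cannot replace this, because unwounded skin already holds the transcript.

7. Corroborate any delay using UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

Then sequence early wounds from groups with confirmed depletion, and attribute changes only to losing the depleted populations. Findings vary among labs, and the copy-number advice rests on one line, so complete these checks before spending your budget.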